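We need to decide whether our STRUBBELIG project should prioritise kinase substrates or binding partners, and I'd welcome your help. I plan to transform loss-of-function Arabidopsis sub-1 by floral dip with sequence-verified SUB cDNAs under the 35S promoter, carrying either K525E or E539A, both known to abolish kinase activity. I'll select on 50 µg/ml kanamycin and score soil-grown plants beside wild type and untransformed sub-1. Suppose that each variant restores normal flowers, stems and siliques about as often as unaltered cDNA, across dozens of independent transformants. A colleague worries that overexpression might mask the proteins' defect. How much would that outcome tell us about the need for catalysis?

In a protein kinase, the conserved lysine positions the phosphates of ATP, and the glutamate in helix C holds that lysine in place through a salt bridge. K525E and E539A disrupt this arrangement in two separate ways. Complementation then asks whether a receptor that cannot transfer phosphate can still do the job missing in sub-1.

The 35S promoter can raise the amount of that receptor, and extra protein can compensate for a partly active enzyme. For that to explain your result, though, both variants would need to retain useful activity, whereas these substitutions are known to abolish it. Making more inactive protein does not restore catalysis. Expression also varies widely among independent T-DNA insertions, so dozens of transformants give you a rough dose series. A variant scraping by on trace activity should rescue only in the strongest expressers, and therefore less often than the unaltered cDNA under the same promoter. Similar rescue frequencies for two different substitutions argue against your colleague's explanation.

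That outcome would be strong evidence that SUB's own catalytic activity is dispensable for normal flower, stem and silique development. The kinase domain itself may still be essential as a folded docking surface, and the pathway may still involve phosphorylation by an associated kinase, as it does for other catalytically inactive receptors.

I would prioritise binding partners. Co-immunoprecipitation and mass spectrometry from inflorescences carrying a functional tagged SUB, together with an interaction screen using the intracellular domain, would be good starting points. Among the hits, look first at receptor-like and cytoplasmic kinases that could supply the catalytic activity in a SUB complex.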